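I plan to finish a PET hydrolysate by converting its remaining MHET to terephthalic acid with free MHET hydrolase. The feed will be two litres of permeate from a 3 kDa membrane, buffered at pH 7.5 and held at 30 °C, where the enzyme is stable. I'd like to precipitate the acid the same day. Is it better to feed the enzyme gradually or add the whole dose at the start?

Best answer. Adding a downstream enzyme early can be a poor bargain when it shares a vessel with an upstream one, since it may impede its partner before there is any inhibitor worth removing. In a PET digest, even modest amounts of free MHET hydrolase can reduce conversion at 24 hours, with a middle dose helping only near 48. Accounts conflict, so people running both enzymes together should check several doses over time against a helper-free control.

That penalty requires ongoing depolymerization. Your membrane holds back both the plastic and the PET hydrolase, so the permeate has no such reaction to slow. All the MHET is also present from the outset, and withholding a stable enzyme would only delay its conversion. Add the whole dose at the start.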